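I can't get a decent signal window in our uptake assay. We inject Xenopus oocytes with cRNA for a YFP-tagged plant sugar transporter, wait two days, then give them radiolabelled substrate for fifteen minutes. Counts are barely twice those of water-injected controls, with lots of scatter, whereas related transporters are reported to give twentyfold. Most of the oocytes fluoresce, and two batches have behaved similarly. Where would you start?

I'd first check that the transporter reaches the surface, because plant proteins often stall inside oocytes and still fluoresce. Look by confocal for a sharp rim overlapping a membrane dye. If YFP is mostly internal or faint, inject 25 to 50 ng of cRNA with Xenopus globin UTRs and wait three to five days at 18°C. Run untagged cRNA alongside, as YFP can impair trafficking or transport.

Next comes the buffer. If yours is a proton symporter, such as a SUT or STP, it may do little at pH 7.4, so compare pH 5.5. A SWEET is largely indifferent to pH but usually needs millimolar substrate. Try 15, 30 and 60 minutes, and keep the longest time in the linear range.

Scatter probably reflects poor expressers, leaky oocytes or carryover. Pick ten healthy, similarly fluorescent oocytes per condition, wash four times in ice-cold buffer with unlabelled sugar and count individually. A zero-time dip shows how much background washing could remove.

In one batch, I'd compare tagged, untagged, water and a published relative at both pH values on day four. If the relative fails too, the assay is at fault. If only yours fails, try other sugars and check whether it normally resides in the tonoplast, in which case its sorting motif may need mutating.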